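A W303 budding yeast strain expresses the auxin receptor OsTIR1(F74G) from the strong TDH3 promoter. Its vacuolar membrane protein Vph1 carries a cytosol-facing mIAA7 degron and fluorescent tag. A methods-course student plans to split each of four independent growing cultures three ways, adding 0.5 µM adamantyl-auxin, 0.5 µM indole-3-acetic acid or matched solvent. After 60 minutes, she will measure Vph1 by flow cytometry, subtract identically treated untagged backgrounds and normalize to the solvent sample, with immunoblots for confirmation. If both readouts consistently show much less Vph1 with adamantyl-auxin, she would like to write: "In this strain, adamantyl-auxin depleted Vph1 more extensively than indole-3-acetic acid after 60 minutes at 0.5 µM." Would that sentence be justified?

The comparison is well matched, since each culture supplies all three treatments and four independent cultures provide biological replication. Strong OsTIR1 expression could cause some degradation without ligand, and the tag could alter Vph1 abundance, but both effects are shared across the split and included in the solvent baseline.

The next concern is whether the measurement treats the two compounds equally. Either might add fluorescence or change cellular autofluorescence, which subtraction of identically treated untagged cells addresses. A change in pH or relocation of the tag could alter brightness without removing protein, but would not produce matching loss on a denaturing immunoblot. Conversely, a stable fluorescent fragment could persist after Vph1 was degraded, but that would hide depletion in the cytometer, and the sentence is conditional on both readouts agreeing. Dilution by growth is also inadequate, since an hour is less than a typical doubling and continued synthesis offsets it.

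Vph1 is a membrane protein, so its removal might be slower than that of a soluble target. However, the degron faces the cytosol, where the receptor can reach it, and poor removal would tend to prevent the stated result rather than create it.

The most substantial asymmetry lies in the ligands themselves. The F74G substitution enlarges the binding pocket to favour bulky auxins, and 0.5 µM is far below the concentrations of indole-3-acetic acid normally used with the wild-type receptor. Uptake and stability may differ too. These points would undermine a claim that adamantyl-auxin is generally superior, or achieves greater depletion when each compound is optimized. Her sentence, however, specifies the strain, concentration and time, and proposes no mechanism. Differences in affinity or uptake would explain her observation without making it untrue.

If both readouts consistently show the large difference described, the sentence is justified as written, and she should carry out the experiment as planned.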